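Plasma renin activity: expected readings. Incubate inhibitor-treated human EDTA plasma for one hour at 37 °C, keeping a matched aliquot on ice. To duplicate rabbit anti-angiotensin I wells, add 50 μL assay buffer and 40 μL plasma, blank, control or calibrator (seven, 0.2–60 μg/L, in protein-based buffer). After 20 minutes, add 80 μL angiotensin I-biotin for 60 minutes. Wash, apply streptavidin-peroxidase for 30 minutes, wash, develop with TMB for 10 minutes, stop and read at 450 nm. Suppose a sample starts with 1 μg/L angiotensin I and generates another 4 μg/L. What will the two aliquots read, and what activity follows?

Let's follow the amounts. We load 40 μL at 1 or 5 μg/L, giving 40 or 200 pg per well, against calibrators spanning 8–2,400 pg. Both sit comfortably within the curve, and identical volumes mean we need no in-well dilution correction.

Could substrate run out? We generate about 3 nM angiotensin I from roughly 1 μM angiotensinogen, using only about 0.3%, so the rate holds. Renin may continue working on the plate, but cooler, diluted plasma generates more slowly, and both aliquots gain about equally.

Could plasma behave differently from the calibrator buffer? It makes up 40 of 170 μL during competition, about a quarter, and we wash it away before adding peroxidase. The calibrators also contain protein. A shared concentration offset cancels on subtraction. A proportional bias would survive, but recovery would have to be wrong by 25% to move our answer by one unit, and nothing here suggests that.

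We therefore expect about 1 μg/L for the iced aliquot and 5 μg/L for the warm one. Because the assay is competitive, the warm aliquot gives the lower absorbance. Subtracting the interpolated concentrations and dividing by one hour gives about 4 μg/L/h, or 4 ng/mL/h.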